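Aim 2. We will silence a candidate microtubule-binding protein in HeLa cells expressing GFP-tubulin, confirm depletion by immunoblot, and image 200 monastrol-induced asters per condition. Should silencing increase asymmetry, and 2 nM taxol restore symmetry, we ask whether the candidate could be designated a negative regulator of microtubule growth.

Review. This aim infers the sign of a regulator from a downstream defect. Wherever removing an accelerator and removing a brake can cause the same defect, the sign remains open.

Aster asymmetry can behave this way, for reasons still unknown, and taxol rescue does not separate the cases. An assembly promoter could therefore be published as a negative regulator. Reports differ between laboratories, so the applicants should check their candidate directly.

The proposed outcome would establish involvement in spindle microtubule dynamics only. Please add a spindle regrowth time course after an hour on ice, with a time-zero sample, and polymerisation assays with purified protein at tubulin concentrations both below and above the threshold for spontaneous assembly. Base the designation on agreement between these, even if it contradicts the customary reading of the asters. Any claim about plus-end speed also needs mitotic EB3 tracking.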